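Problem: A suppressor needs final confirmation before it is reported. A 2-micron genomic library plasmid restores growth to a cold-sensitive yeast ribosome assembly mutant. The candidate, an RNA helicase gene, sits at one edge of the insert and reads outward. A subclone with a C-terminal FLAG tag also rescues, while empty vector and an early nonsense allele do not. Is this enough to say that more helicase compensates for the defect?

A gene reading outward at the insert's edge may have lost its stop codon and acquired a vector-encoded tail. FLAG changes the same end, so it can reproduce a rescue that normal helicase would never give. The nonsense allele shows only that the protein is needed.

Check: Sequence both junctions. If the reading frame crosses into the vector, translate to the first stop. Treat even a few lost or added residues as a mutation.

Decisive test: Clone the intact, untagged gene from wild-type DNA into the same vector, keeping its promoter and 3′ UTR. Plate it with the library clone, FLAG clone and empty vector on the same plates, since medium can affect suppression. Comparable rescue supports a dosage effect.

If it fails: Keep the candidate. Rebuild the exact library variant and compare it with full-length helicase carrying an unrelated tail, using identical flanking sequences.

- If both rescue, an altered end matters, but no particular tail is required.
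- If only the library variant rescues, test truncation and extension separately.
- If the rebuilt variant fails, revisit the remaining insert and its missing regulatory sequences.

Report the allele that works.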